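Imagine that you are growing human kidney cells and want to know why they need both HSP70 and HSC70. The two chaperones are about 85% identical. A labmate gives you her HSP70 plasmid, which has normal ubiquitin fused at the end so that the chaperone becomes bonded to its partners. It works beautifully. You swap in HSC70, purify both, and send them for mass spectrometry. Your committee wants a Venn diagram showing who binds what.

A diagram drawn straight from those samples would probably say that HSC70 binds almost nothing, and that would be wrong. It can yield upward of a thousand partners, but with wild-type ubiquitin you should expect essentially none. HSP70 tolerates the same design, which is why you would be fooled.

What happens? We think lysine 48 on the fused ubiquitin grows a chain, and the proteasome destroys HSC70 along with its catch. After all, HSC70 routinely helps deliver clients for disposal. That explanation is an inference, and the evidence covers a single cell line.

So mutate that lysine to arginine. Whenever you build this kind of trap, a UBAIT, start with K48R, and put it in both chaperones to keep the comparison fair. For each, run about a dozen denaturing purifications against a dozen controls missing ubiquitin's last two glycines. Normalize to bait, take the ratio of means, and apply a permutation test with a 5% false discovery rate. Then look for HOP, HIP and HSP90. When those familiar partners appear, you can start drawing circles.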